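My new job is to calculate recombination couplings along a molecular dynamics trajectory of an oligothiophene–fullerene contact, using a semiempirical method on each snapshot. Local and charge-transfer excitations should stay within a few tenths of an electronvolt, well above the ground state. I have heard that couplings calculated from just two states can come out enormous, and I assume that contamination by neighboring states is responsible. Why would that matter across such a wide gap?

Most people would first run two-state fragment charge difference (FCD) on every frame and trust the gap. Yet in a crowded donor–buckybowl complex, that scheme gives certain recombination couplings up to roughly a hundred times the multistate ones, with far smaller changes for separation.

The formula multiplies the off-diagonal charge difference by the gap, so errors in that element get amplified. That much is algebra. My contamination story is a good candidate for the discrepancy, but I was too quick to assume it, since multistate FCD might instead be undershooting. Reports from different groups don't line up either, so my snapshots need their own test.

I'll diagonalize the donor-minus-acceptor charge matrix over the ground state and all low excitations, group the eigenvectors by eigenvalues near 0 and ±2, transform the Hamiltonian, and rediagonalize within groups. The elements between groups give the couplings. Then I'll add a few states and compare both sets with the pairwise values. Wherever they part company, I'll work with multistate couplings and record how the average rate changes.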